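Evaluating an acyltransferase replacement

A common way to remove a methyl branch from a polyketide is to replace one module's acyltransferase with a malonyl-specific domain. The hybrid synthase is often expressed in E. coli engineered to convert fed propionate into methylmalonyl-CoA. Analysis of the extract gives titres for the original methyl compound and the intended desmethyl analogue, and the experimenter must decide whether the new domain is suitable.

Most people first read the product ratio as the domain's specificity. However, propionate feeding boosts methylmalonyl-CoA, whereas malonyl-CoA is tightly regulated, consumed by fatty acid synthesis and depleted in stationary phase. Even a malonyl-specific domain can therefore give mostly methyl product. A working model is

desmethyl/methyl ≈ S × [malonyl-CoA]/[methylmalonyl-CoA],

where S is the whole module's selectivity. One feed cannot separate S from supply, so the supply must be varied.

First, give the host Rhizobium trifolii matC and matB, encoding a malonate importer and a malonyl-CoA ligase. Malonate does little without them. Integration at a neutral site under lacUV5 saves a plasmid. The alternative importers MadLM and MdcF can be toxic when induced.

Second, grow cultures in rich defined medium to an OD600 of 0.6 and cool to 18 °C. Add 0.1 mM IPTG, 20 mM neutralized sodium malonate and 20 mM propionate, which the other modules still need. Incubate for six days.

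Third, compare hosts with and without matBC, each with and without malonate. Choose a dose by titrating malonate at fixed propionate, watching both titre and growth, since high doses slow the cells.

Fourth, report both absolute titres and their molar ratio, stating host and feed. Desmethyl titre itself should rise, and the rise should require both genes and malonate.

Finally, judge the domain from the supplemented cultures, treating propionate-only results as undetermined. The ratio can shift over a hundredfold, although titres may stay modest. The evidence is narrow, and folding or gatekeeping can still matter. If little changes, confirm that malonyl-CoA rose before blaming the enzyme, using LC-MS or a parallel RppA culture, whose flaviolin absorbs at 340 and 520 nm.

Leave native malonyl-CoA synthesis intact. Disabling it through bioH deletion and biotin-free medium would also disable propionyl-CoA carboxylase.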